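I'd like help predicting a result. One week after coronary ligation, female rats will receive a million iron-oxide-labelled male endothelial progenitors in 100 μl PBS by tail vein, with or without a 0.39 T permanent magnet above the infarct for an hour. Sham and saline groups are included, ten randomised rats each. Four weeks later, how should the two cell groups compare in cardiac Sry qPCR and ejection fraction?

If I imagine this experiment disappointing despite well-behaved sham and saline groups, I look first at delivery and survival, which neither control can see. Cells injected by tail vein pass through the lungs, where many lodge, and the magnet can only capture those that come close to it. Most that reach the heart will then be lost over four weeks. Those losses affect both groups, so they erase the Sry comparison only if both fall below the assay's quantification limit. That is a real possibility, and I would establish the limit with male cells spiked into female heart tissue. Still, a rat's anterior ventricular wall lies only millimetres beneath the chest surface, within reach of a useful gradient, and slowing loaded cells there should help them adhere.

Could the field itself improve recovery and pass for targeting? There is no magnet-only group to exclude that. However, a single hour in a static 0.39 T field would have to alter remodelling of an established infarct for a month. Its interaction with unlabelled tissue is very weak compared with its pull on iron-loaded cells, so I consider that unlikely.

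Sry also suits this question, because donor DNA is cleared after cell death, whereas iron can linger in macrophages. Functional benefit need not track the final count closely, since these cells act largely through early signals that support vessel growth.

I therefore expect the magnet group to have more cardiac Sry and a modestly higher ejection fraction, roughly a few percentage points above cells alone, with both remaining well below sham. Surviving donor cells should be a tiny fraction of the dose in either group. If Sry is unquantifiable in both, I would measure retention at about 24 hours before concluding that targeting failed.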